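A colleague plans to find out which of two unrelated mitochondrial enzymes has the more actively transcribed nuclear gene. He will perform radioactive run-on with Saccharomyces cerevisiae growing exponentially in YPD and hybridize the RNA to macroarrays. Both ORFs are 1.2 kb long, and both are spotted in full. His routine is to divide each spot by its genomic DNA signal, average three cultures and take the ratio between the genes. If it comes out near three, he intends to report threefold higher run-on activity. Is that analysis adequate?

Yes, the analysis is sound. The thing a reviewer looks for in such a proposal is a comparison between genes of unequal length. On these yeast macroarrays, run-on signal drops with increasing ORF length more steeply than Pol II ChIP signal does, and dividing by genomic DNA leaves that difference in place. Had he been comparing a 0.5 kb gene with a 2.8 kb gene, he would have needed to fit a length curve for each assay within each probe design and subtract the gap between the curves from his standardized log run-on values.

His genes, however, are both 1.2 kb long and have the same kind of probe. They occupy the same point on the same curves, whatever causes those curves to diverge. The adjustment would take an identical amount from both log values and leave their ratio exactly as it was.

He should proceed as proposed: normalize to genomic DNA, average the three cultures and report the ratio as the relative run-on activity of the two genes.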